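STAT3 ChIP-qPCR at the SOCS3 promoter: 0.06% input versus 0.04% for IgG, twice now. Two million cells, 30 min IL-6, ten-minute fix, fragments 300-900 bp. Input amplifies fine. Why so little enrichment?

My best bet is that little STAT3 was activated, or that the antibody isn't capturing it. Your IgG background is ordinary and the fragments are usable, so the specific signal is what's missing. In order:

1. The IL-6 response may be weak, as many cells have little IL-6 receptor. Blot for phospho-Y705 at 0, 15 and 30 minutes and check SOCS3 mRNA at an hour. If these are poor, serum-starve for four hours and use 20 to 50 ng/ml IL-6 plus soluble receptor, or try oncostatin M.
2. The antibody may fail on fixed chromatin. Blot the IP for STAT3, and switch to a ChIP-validated antibody if little comes down.
3. There may be too little crosslinked material. Use five to ten million cells per IP and fresh 1% formaldehyde, and aim for 200 to 500 bp.
4. The primers may miss the site. Keep the amplicon within about 100 bp of the proximal STAT elements, just upstream of the transcription start.

Do the phospho-STAT3 blot before another ChIP. Next time, include unstimulated cells, a gene-desert amplicon and an H3K4me3 IP. If H3K4me3 also fails at SOCS3, the problem is your chromatin or IP procedure. If it works and STAT3 stays flat despite good activation and pulldown, add 2 mM DSG for 30 to 45 minutes before the formaldehyde.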